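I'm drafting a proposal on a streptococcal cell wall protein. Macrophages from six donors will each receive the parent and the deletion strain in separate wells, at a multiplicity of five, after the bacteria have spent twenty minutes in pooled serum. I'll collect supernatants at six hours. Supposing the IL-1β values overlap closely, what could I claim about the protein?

Donor variation is the usual objection, but each of your donors supplies both sides of the comparison. Look instead at the step between what you add and what you measure. When groups pass through such a step differently, that difference gets credited to the property under study. Heat-set legume gels, for instance, can test soft without having a weaker protein network, probably because trapped air expands into voids during setting.

Your intervening step is phagocytosis. A serum-coated mutant may be swallowed more readily than its parent, making up in numbers for weaker stimulation. An active protein would then look idle.

You could claim only similar release at equal input with opsonization, because a shared multiplicity doesn't fix the dose inside the cells. Add unopsonized arms, and measure both IL-1β and uptake throughout. For uptake, give the cells half an hour with the bacteria, kill those outside with an hour of antibiotics, wash, and plate lysates. Even a deficit seen only without serum won't prove masking, since opsonization can dampen release and external bacteria can trigger it. Before offering that explanation, titrate the inocula to matched internal loads, or block uptake of both strains and confirm the block by plating.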